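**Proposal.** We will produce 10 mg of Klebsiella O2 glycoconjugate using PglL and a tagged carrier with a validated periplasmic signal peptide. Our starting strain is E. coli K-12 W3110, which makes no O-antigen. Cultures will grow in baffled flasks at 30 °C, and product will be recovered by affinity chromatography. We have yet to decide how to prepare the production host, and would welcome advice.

**Review.** Many readers would ask whether the carrier reaches the periplasm, but the validated signal peptide covers that.

My concern is that a workhorse strain is being regarded as neutral. Such strains have genetic features beyond the advertised one, and the experiment gets blamed for their effects. Fly geneticists meet this with 109-30-Gal4, an insertion used to drive expression that also damages its host gene, so that crossing it to a lethal allele of that gene yields essentially no adults carrying both.

W3110 owes its missing O-antigen to a single disrupted gene. The neighbouring genes persist, and could make your constructs seem unproductive.

Deleting waaL does not remove this interference, whose mechanism is unknown. With PglL and O2, conversion can stay near one tenth, although other systems do well. Please delete waaL, then measure the ladder as a proportion of total carrier on an unsaturated blot. If it is low, also delete wbbH through wbbL, which can raise it to about nine tenths. Retain wecA, match plasmids and induction, and choose between the hosts on purified conjugate sugar per litre.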